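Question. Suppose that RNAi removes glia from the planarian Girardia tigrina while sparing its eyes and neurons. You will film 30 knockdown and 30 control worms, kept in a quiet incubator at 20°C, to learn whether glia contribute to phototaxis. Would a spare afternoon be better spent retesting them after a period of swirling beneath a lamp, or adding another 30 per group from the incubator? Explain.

Model answer. Adding animals leaves a general conclusion resting on one easy condition. A component that becomes limiting only during heavy work looks dispensable during light work, however precisely we measure. Cells short of the export protein SEC23A, for example, deliver small amounts of cargo almost normally, probably because a related protein copes, but fall behind with large amounts.

Glia are thought to remove transmitters and waste, so the equivalent of cargo may be recent neural activity. Worms from a quiet incubator have had little stimulation, and would tend to understate the glial contribution.

I would retest. In planarians, glial loss can leave rested phototaxis nearly intact while causing delay or failure after sustained overstimulation. Whether G. tigrina does this needs checking, with its own settings. I would first try spare controls for 20 minutes at 50 to 100 rpm, 25 to 30 cm below an LED, and reduce the challenge if their phototaxis suffers. Both groups would then get a five-minute baseline, the challenge and an immediate second assay. A larger decline in knockdowns would show a deficit that rest conceals.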